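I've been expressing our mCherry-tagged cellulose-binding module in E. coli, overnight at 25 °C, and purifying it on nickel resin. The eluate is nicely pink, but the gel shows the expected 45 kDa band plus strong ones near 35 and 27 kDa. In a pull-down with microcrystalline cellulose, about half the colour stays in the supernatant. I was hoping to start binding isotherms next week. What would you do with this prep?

I'd repurify it before doing isotherms. Most likely the linker is being cleaved, leaving free mCherry at about 27 kDa, which would count as unbound protein and distort your affinities. The 35 kDa band may be harmless: mCherry partly breaks at its chromophore when boiled in sample buffer, removing roughly 8 to 10 kDa if it is at the N-terminus of your fusion.

1. Run the input, supernatant and cellulose pellet on a gel, both boiled and unheated, and image the red fluorescence before staining. Unheated mCherry usually stays fluorescent, though it migrates anomalously. Bands seen only after boiling are probably artefacts, while a smaller fluorescent species in the supernatant points to proteolysis.

2. Add fresh cellulose to that supernatant, at around 20 to 50 mg/mL for an hour. If the colour now binds, you had simply saturated the first lot. If full-length protein stays unbound, suspect a misfolded binding module.

3. If it is cleavage, run the prep over Superdex 75 or equivalent and pool narrowly by gel, as the peaks may overlap. Ion exchange is a good alternative. Binding to cellulose selects directly for active protein, but test elution on a small scale because some modules barely come off.

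4. Start a backup culture now, inducing with 0.1 to 0.2 mM IPTG at 16 to 18 °C, which also helps folding. Lyse cold with EDTA-free protease inhibitors and purify the same day. If cleavage persists, shorten the linker or put the His tag on the binding-module end, so nickel no longer captures free mCherry.

Next week is realistic if the cleaned protein is at least 90 to 95% bound by excess cellulose. Freeze it in single-use aliquots, and check one on a gel after a mock incubation to make sure cleavage has stopped. Include tubes without cellulose in the isotherms, since protein lost to the plastic otherwise looks like binding.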